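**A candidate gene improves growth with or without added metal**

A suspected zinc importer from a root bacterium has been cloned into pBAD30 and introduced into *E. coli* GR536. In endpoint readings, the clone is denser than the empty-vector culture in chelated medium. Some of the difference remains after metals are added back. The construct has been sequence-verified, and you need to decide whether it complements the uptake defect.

**Likely cause:** The reference culture may be lysing. GR536 is a ϕ80 lysogen, and carrying intact pBAD30 raises its phage titre by roughly three to four orders of magnitude. Cloning into the vector can reduce lysis even when the gene is irrelevant. Repeating the same two-way comparison will only reproduce the misleading gap.

**Diagnosis**

1. Widen the controls, which matters most. Alongside the clone and empty vector, grow plasmid-free GR536 and either a non-transporter insert or a cloning-site deletion. An inactive version of the importer is also desirable. Suspect an artefact when empty vector is the sole poor grower.
2. Set the reader to cycle about every six minutes. Display OD600 linearly and examine values up to around 0.25 for arrest or decline. Regrowth, sparse sampling and log axes can each disguise the event.
3. Collect the same curves in fully supplemented medium. Continued lysis there weighs against metal starvation.
4. Harvest near the arrest, spin out the cells, and spot a tenfold dilution series onto sensitive bacteria in soft agar. Calculate PFU/mL as plaque count × fold dilution ÷ volume spotted in mL. ϕ80 should fail to form plaques on a matched Δ*fhuA* lawn, and genome sequencing can verify the prophage. Take viable counts as well, since abundant phage can coexist with near-normal growth.

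**Remedy**

5. Use FLP recombinase to remove the host's FRT-flanked resistance cassettes, which lessens lysis. Change the negative control to an inactive insert or the cloning-site deletion. Because ϕ80 is still present, accept this control only once it matches plasmid-free growth with no early collapse.
6. Run the complementation again. Report rescue only when the candidate exceeds the accepted controls specifically under zinc restriction. A transport claim additionally needs zinc uptake data.

**Limits:** Support for this explanation comes from one host–vector combination and one unrelated insert, and the mechanism is unresolved. Not every plasmid provokes lysis, so apply these checks before rejecting other vectors or older results. Phage titres cannot be used to correct existing density readings.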